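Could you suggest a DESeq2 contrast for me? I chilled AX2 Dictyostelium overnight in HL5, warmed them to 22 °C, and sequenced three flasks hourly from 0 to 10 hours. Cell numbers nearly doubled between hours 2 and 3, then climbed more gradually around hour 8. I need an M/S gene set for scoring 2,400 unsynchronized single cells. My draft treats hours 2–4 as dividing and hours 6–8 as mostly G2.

Use hours 5–7 as M/S and hour 3 as the G2 reference, and omit hours 0–2. Your draft would probably give growing G2 cells the highest scores. Ribosomal and other growth transcripts crest at hour 3, while the M/S markers of undisturbed cells crest ahead of the second division and drop by hour 8. Shifting to hour 1 will not help, since few of those markers rise then, possibly because of the chilling.

Before running DESeq2, confirm the windows, which rest on little evidence. Group the time-course genes by peak hour. Cluster the single cells on their own and take markers with AUC above 0.8 for the cytokinesis cluster and the translation cluster. Test their overlap with each hourly group by a hypergeometric test, using genes detected in both datasets as background, and move the windows if the overlaps say so.

Then retain genes that peak in the M/S window and are significantly above the reference. The set should contain few ribosomal genes. Expect some high scorers to be in late G2, and check against a PCNA reporter if you can.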